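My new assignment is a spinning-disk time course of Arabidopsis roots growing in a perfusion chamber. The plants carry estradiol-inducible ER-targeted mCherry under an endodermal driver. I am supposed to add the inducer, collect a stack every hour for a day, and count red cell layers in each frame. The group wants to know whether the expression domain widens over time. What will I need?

Extra red layers need not mean wider expression. One inducible ER-mCherry cassette gives neighboring root cells a weak nuclear and cytoplasmic halo, and a spinning disk could record that too. Movement of free mCherry is likely but untested. I need ER-targeted CFP under the same promoter, in a line where it induces clearly. It is detected only in source cells after a day's induction, though its sensitivity may differ. I will image wild type at identical settings and count a layer only when it shows clear ER signal above that background.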